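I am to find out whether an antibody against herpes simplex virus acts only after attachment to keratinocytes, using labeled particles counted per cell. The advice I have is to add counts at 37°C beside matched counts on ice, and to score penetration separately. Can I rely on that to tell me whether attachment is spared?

Yes, it is the right check. Warm counting shows PDGFR-alpha-Fc halving cytomegalovirus retention on fibroblasts, which ice seems to miss, though that cold evidence is thin and nothing is established for my antibody. With one stock and dose, I'll compare treated and control counts after 20 and 90 minutes on ice and 20 warm minutes, with and without a 100-minute chase, scoring envelope-free capsids separately. An immediate deficit means impaired attachment, and one only after the chase means loss after binding. With no deficit, I'll keep the cold assay and call the block post-attachment.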